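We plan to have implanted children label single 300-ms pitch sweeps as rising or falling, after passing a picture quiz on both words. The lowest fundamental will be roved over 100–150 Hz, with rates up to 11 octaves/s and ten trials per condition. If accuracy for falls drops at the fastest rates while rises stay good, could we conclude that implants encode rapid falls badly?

Best answer: Most people would ask whether the children know the words, but your quiz covers that.

The difficulty is that your conditions differ in a second quantity that affects the response. That can create a winner and a loser with no difference in the ability being tested. In brain imaging, an anatomically guided filter can outscore an ordinary one just because it blurs less, and anatomy gets the praise.

Your second quantity is pitch height. At 11 octaves/s, a fall ending at 120 Hz begins near 1,200 Hz. Listeners partly equate "high" with "rising", and roving leaves that habit intact. Your pattern could therefore appear with equally good encoding of both directions.

To test whether children can tell rapid falls from rises, switch to odd-one-out. Follow a reference with a repeat and a reversal in either order, keeping the frequency range identical, and ask which was different. Height then has little influence. Fit the two target directions separately, with room for frequent lapses, but remember that every trial contains both directions, so equal scores would not prove equally good encoding. For an overall threshold, use d′ = 0.77 and expect roughly 2.5 octaves/s.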